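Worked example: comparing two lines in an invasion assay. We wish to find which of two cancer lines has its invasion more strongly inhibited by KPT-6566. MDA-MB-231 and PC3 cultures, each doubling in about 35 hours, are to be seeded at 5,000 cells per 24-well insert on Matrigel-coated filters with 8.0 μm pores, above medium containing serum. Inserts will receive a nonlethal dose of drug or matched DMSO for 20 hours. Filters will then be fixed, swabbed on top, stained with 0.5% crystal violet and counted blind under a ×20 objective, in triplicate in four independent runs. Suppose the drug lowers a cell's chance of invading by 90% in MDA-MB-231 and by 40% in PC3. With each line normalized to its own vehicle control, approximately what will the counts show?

Each count is roughly the number of cells on the filter multiplied by their chance of crossing. Normalizing to each line's own vehicle cancels differences in baseline invasiveness, so a misleading result would require the drug to change something else that feeds into the count.

Proliferation is one candidate that DMSO controls cannot reveal, since a nonlethal dose can still slow division. With a 35-hour doubling time, an untreated population grows at most about 1.5-fold in 20 hours. Even immediate, complete arrest would therefore multiply the treated-to-control ratio by only about 0.67. That would take MDA-MB-231 from 10% to about 7%, or PC3 from 60% to about 40%. Reversing the ranking would require a sixfold differential effect, far beyond this limit. The actual bias should be smaller still, because freshly plated cells lag and arrest is unlikely to be immediate or complete.

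Sparse counts are the other candidate. If, as a rough estimate, a few percent of the 5,000 cells invade, a control filter will carry one or two hundred cells and a treated MDA-MB-231 filter only ten or twenty. A single ×20 field covers a small fraction of the membrane, so many treated fields could be empty and suggest a complete block. Counting across the whole filter avoids this, and twelve inserts per condition should readily resolve a sixfold difference in residual invasion.

The counts should therefore show MDA-MB-231 at about 10% of its vehicle control and PC3 at about 60% of its own. Slowed division could lower either figure modestly, but the assay will correctly identify MDA-MB-231 as the more strongly inhibited line.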